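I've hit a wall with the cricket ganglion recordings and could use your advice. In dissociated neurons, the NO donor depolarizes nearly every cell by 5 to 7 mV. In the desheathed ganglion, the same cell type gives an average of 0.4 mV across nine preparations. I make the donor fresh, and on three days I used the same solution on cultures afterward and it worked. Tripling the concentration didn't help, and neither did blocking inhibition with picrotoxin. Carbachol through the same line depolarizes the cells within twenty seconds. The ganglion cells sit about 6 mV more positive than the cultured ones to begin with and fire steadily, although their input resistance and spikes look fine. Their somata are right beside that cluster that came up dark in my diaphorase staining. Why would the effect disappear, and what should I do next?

I suspect the ganglion is already making enough NO to saturate the response. That would fit the neighboring diaphorase-positive cluster, which needn't synapse on your cells, the failure of extra donor, and a resting depolarization about the size of your effect in culture. It remains a hypothesis, since dissociation alone can shift resting potential.

The quickest test is to remove NO while recording. Apply the scavenger carboxy-PTIO at 100 to 300 µM and look for a hyperpolarization and slower firing. In separate preparations, inhibit synthesis with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, then add your original dose of donor, which bypasses the enzyme. Crickets may need a different incubation, so extend it until any recovery levels off. Measure between spikes at fixed times. A more negative baseline and a restored donor response would be strong evidence. Use time-matched D-NAME plus vehicle as the control, and leave out the scavenger when testing the donor.

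If that fails despite thorough inhibition, I'd consider these in order:

- Steady firing may hide the depolarization, because spike conductances limit changes in mean voltage. Check your existing traces for rate changes, then retest with the cell held below threshold or in 0.5 to 1 µM TTX. TTX may also reduce endogenous NO release. Don't rely on cadmium or low calcium to exclude synaptic effects, since they can suppress both NO synthesis and calcium-activated potassium channels that NO may act on.
- The tissue may consume NO before it reaches the cell, which carbachol would not reveal. Puff donor onto an exposed soma, or bypass NO with 0.1 to 1 mM 8-Br-cGMP. A response to the analog alone points to NO delivery or the cyclase.
- Dissociation may have changed the pathway. Compare freshly isolated cells with older cultures, and stain ganglia for cGMP after donor plus IBMX to see whether your cells respond there.

It is also worth confirming that 10 µM ODQ blocks the response in culture. If so, it should hyperpolarize the ganglion cells if they are under tonic NO drive. Use it last, because it reverses poorly.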